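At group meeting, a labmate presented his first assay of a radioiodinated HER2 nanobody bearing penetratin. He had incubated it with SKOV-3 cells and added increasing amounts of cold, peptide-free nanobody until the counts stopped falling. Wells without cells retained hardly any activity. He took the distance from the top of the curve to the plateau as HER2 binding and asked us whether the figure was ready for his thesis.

Curves like his arise whenever cold nanobody displaces tracer, whether from HER2 or from nonspecific contacts that a penetratin conjugate makes with the cell surface. Neither a plateau nor clean empty wells distinguishes these, so true HER2 binding could lie below his figure.

We recommended assaying HER2-knockout cells alongside, both unblocked and at the plateau dose. He should take their decrease away from the SKOV-3 decrease, per equal cell amount. Because that adjustment is reasoned rather than proven, he should also check that both lines fall to a similar level.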